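An aged stock of a nitric oxide donor is supposed to show what happens in brain sections once the active compound has gone. However, stock left in light and air can almost eliminate receptor responses, probably through unidentified decomposition products. The intended blank is a treatment in itself.

A buffer-only well is supposed to define zero damage to red blood cells. But buffer can burst cells that added protein would protect, probably by coating them, and subtracting this inflated background conceals a protein's activity. In both assays, the reference does something that nobody allowed for.

**Worked case**

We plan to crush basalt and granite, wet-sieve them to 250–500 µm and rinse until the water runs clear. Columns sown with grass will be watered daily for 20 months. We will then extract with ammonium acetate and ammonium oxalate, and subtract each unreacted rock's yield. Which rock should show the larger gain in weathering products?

The unreacted rock is our blank, and it too is active. Its fresh faces, microfractures and adhering particles probably dissolve in both reagents. Weathered grains lose much of this background, just as protein-containing wells lose some of theirs. The subtraction therefore understates formation, and could rank the rocks by how much initial reactivity they shed.

Neither rock need show a gain. Fresh material can yield more than material weathered for 20 months, despite the washing, and experience shows basalt to be especially prone. A negative result would not mean that nothing precipitated, and no general correction factor exists.

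Tabulate each rock's initial and final acetate-extractable and oxalate-extractable pools, describing the differences as net changes in extractability. Include replicated unsown columns of both rocks, watered identically for 20 months. Comparing sown with unsown gives the relative effect of grass, while absolute secondary formation remains unresolved.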